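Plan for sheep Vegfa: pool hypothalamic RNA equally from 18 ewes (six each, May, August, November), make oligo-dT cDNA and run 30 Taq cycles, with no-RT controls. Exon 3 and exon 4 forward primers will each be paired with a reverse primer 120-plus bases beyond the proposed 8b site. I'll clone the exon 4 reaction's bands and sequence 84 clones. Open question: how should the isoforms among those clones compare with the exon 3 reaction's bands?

The clones should represent the same isoforms as the exon 3 bands. Both forward primers lie upstream of the alternative splicing in exons 6 to 8, so each exon 3 product will simply be longer by the distance between the primers. Expect mainly VEGF164 and VEGF120, with less VEGF188. The reverse primer can amplify either 8a or 8b forms, with an 8b product roughly 66 bases shorter than its 8a counterpart.

Could pooling and limited sequencing hide an 8b variant? Assuming unbiased cloning, 84 clones give about a 95% chance of catching one that makes up 3.5% of the products, or roughly 10% in a single season before threefold dilution. Something rarer could be missed, but both reactions use the same pool, so it would also be faint or invisible on the exon 3 gel. That limits a claim of complete absence without affecting this comparison.

The expected agreement holds. The main bands should each have matching clones, most likely ending in exon 8a, with clone counts loosely following band strength.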